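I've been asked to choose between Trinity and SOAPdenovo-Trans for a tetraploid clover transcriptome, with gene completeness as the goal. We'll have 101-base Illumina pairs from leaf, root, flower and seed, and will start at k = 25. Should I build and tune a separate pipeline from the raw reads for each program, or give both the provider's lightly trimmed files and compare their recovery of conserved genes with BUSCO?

The obvious worry is that we'll sample too few expressed genes, but four organs give reasonable breadth, and both programs get all four.

What bothers me more is putting two differently built tools behind one preparation step. A shared setting flatters whichever candidate happens to work best near it. Caspase-8 cuts the protein gasdermin E feebly in standard neutral buffer and, for unknown reasons, much better in mild acid, so a comparison of proteases in that buffer can sell it short.

My buffer is the provider's trimming. I couldn't deduce which program it hurts, but that much is known: light trimming usually makes Trinity slightly more complete, yet can roughly halve BUSCO recovery with SOAPdenovo-Trans at k = 25, probably because leftover errors or adapters disrupt its graph. I could end up rejecting a program for what I fed it.

So I'll build separate pipelines, because the best trimming depends on the assembler. Both will start with Rcorrector. Trinity gets a light trim. SOAPdenovo-Trans gets Trimmomatic adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30, and I won't relent if nearly a quarter of the reads go. On those reads I'll also try k = 21 and multiple k-mers, where it can match or beat Trinity, before choosing on BUSCO recovery, complete open reading frames and reads mapping back.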